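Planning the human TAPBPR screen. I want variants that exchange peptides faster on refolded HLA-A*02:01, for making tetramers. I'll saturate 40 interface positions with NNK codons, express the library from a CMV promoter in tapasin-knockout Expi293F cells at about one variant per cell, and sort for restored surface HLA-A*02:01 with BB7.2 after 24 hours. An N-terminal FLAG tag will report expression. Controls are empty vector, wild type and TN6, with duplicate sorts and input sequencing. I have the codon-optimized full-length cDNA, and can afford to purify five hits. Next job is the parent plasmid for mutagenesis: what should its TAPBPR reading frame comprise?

The protein I will eventually purify is the soluble luminal domain, whereas my cDNA also encodes a transmembrane helix and cytoplasmic tail. Before copying it whole, I need to consider what those additions would make the sort reward.

The host seems suitable. Expi293F derives from HEK293 and carries its own HLA-A*02:01, so I needn't supply a heavy chain. Any endogenous TAPBPR is a shared background that empty vector will capture. Codon optimization leaves the protein unchanged, although together with CMV it should push expression far above normal. FLAG just has to follow the signal peptide, so that it survives cleavage without disturbing targeting.

Localization is harder to dismiss. Full-length TAPBPR stays mainly inside the cell, and it does not bridge class I to TAP as tapasin does. In excess, it can hold on to a good client such as A2 and delay its export. A variant that engages A2 well could therefore lower BB7.2 staining, while a weaker binder looks better merely by letting go. Duplicate sorts would reproduce that bias, and TN6 would not correct it. Overexpression does leak some TAPBPR to the surface, but surface FLAG would then mix abundance with escape from retention. With only five purifications, I can't afford hits selected mainly for trafficking.

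Borrowing tapasin's tail would add an ER retrieval signal, and secreting the ectodomain would lose my cell-bound expression readout. A plain membrane anchor should let TAPBPR travel outward with A2 while remaining attached to the cell that encodes it.

I'll build the parent as a cleavable signal peptide, FLAG, a short linker, the complete mature TAPBPR ectodomain and a class I transmembrane helix, such as HLA-G's, ending in a few arginines and a stop. The native helix and tail come out. I'm fairly confident this is the better parent, though rescue remains a proxy for exchange speed. Before mutagenesis, I'll confirm that wild type in this format separates from TN6 and empty vector at 24 hours.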